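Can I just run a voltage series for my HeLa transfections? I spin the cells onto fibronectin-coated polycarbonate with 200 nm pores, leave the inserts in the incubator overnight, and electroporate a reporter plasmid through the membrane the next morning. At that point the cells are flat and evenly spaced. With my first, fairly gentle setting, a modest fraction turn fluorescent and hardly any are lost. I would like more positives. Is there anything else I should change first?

Yes, run the voltage series and keep your membranes.

The surface becomes the first suspect when suspended cells are spun down and pulsed within minutes. Centrifugation alone does not seem to seal them over the pores. On that schedule, INS-1 cells receive little plasmid on polycarbonate, apparently even with fibronectin, and a thin alumina coating helps greatly, probably by speeding adhesion.

Your cells have all night to attach, and you can see that they have spread. Fibronectin is an established choice for cells cultured on the membrane for hours, so you have no reason to arrange a new coating.

Hold seeding density, plasmid concentration and pulse timing constant, and raise the voltage in small steps on separate inserts. Include an untreated insert and inserts pulsed without plasmid. At 48 hours, measure both the fluorescent fraction and the absolute cell number, because a viability stain misses cells that have detached and washed away. Choose the setting that yields the most living, expressing cells, and confirm it on separate days.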